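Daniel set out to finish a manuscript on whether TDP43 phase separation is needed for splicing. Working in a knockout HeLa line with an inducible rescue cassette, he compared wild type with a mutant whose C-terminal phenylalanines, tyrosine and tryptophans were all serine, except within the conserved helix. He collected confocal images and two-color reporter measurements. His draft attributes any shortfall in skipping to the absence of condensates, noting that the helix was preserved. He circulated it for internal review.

The inference needs a narrower mutant. Daniel assumes that everything outside the helix serves only condensation, but the two tryptophans flanking it are needed for efficient skipping. Their removal damages splicing while still allowing droplets. His construct thus favors the answer "required" whether or not condensates matter.

The essential revision is to treat the aromatic types individually. Counting them outside known binding elements identifies phenylalanine as the most plentiful. He should put serine at just those positions in the C-terminal disordered segments, retaining tyrosine, tryptophans and helix. This ordinarily eliminates condensation with little loss of skipping. Further substitutions are justified only if droplets remain. A companion construct altering only the flanking tryptophans would expose their separate contribution.

Next he must establish which proteins condense. Nuclei should be compared at the same protein concentration. Where native foci are too tiny, exchanging the RNA-binding domains for a fluorescent protein gives a usable screen. Confirmation requires purified full-length protein, tested up to about 8 micromolar to exceed the roughly 5 found physiologically. He should run this both with and without RNA, because low amounts can restore a trace of condensation.

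For function, he should calculate skipping-dependent fluorescence divided by constitutive fluorescence cell by cell and graph it against the TDP43 tag. Wild type and deletions of the disordered domain and of the RNA-binding region will show how serious a partial defect is. He should then assay endogenous exons in stable lines induced to near-physiological levels. Broad aromatic mutants can retain considerable activity there despite a poor reporter score.

If the narrow mutant works without condensing, that outweighs the broad mutant's failure. If both fail, the question stays open. The discussion should confine itself to exon skipping in this line, without excluding assemblies below optical resolution, small efficiency losses or neuronal functions. How the tryptophans act remains unknown.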